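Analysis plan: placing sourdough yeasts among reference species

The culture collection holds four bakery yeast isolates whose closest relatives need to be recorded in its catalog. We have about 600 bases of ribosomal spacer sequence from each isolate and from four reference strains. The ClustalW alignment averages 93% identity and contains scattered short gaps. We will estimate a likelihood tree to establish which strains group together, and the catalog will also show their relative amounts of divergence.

Groupings will be taken from a tree that treats gaps as missing data. Modeling indels in each column is attractive for such close relatives, but its benefit depends on the columns being right. Even at this similarity, ClustalW can replace gaps with mismatches between unrelated bases. The model accepts those bases as homologous and infers events that never happened. Expect its topological benefit to disappear or become a small loss.

The work will proceed in six steps.

1. Record identity, gap content, and gap lengths. A column-independent model reads a long gap as many events. If gaps are mostly around three bases, or include a tail of long ones, both its groupings and its branch lengths can suffer even with perfect alignment.
2. Simulate eight-strain families on known trees, using our sequence length and realistic gap lengths. Save the true alignments.
3. Delete all gap characters and realign with the ClustalW settings used for the yeasts. This is the essential step, since omitting it flatters the indel model. Adjust the simulation until identity and gap content match the yeast data after realignment, because compression can hide gaps.
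4. Analyze the true and realigned families with both methods, and record how often each recovers the correct topology.
5. For each version, compute 100 × (indel − missing) / max(indel, missing) from those rates. Bootstrap over simulated trees for an interval. Adopt the indel model for groupings only if the realigned result clearly favors it.
6. Assess divergence separately. Scale estimated and true trees to a mean branch length of one and compare their branch score distances. The indel model may remain better here, in which case it will supply the relative lengths.

The default has support only from small simulated trees, one aligner, and one single-residue model. A margin of a few percent says little about this particular tree, so any grouping on which the methods disagree will be cataloged as uncertain.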